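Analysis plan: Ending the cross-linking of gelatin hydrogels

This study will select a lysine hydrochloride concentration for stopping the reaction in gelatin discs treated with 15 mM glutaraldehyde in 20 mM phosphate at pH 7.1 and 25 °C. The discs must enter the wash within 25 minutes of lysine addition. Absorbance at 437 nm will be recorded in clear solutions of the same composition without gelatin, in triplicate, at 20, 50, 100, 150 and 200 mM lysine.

The primary outcome will be apparent conversion at 25 minutes. Baseline-corrected readings will be collected every five minutes to 30 minutes, then at one and 24 hours, with pH verified throughout. Each will be divided by a single reference, the 24-hour absorbance common to the upper concentrations. Final conversion will be reported separately, because matching endpoints can mask unequal speeds.

We will compare the curves directly without assuming that rate increases with dose. The reagent supplies its own salt, which may slow coloration enough to put the maximum near 50 mM and leave 200 mM behind 20 mM. Support for that expectation is slight, so our measurements will decide.

An additional arm will combine 50 mM lysine hydrochloride with 150 mM NaCl. Movement toward the 200 mM curve will be interpreted as a salt contribution, without attributing it specifically to chloride.

The concentration with the highest primary outcome will advance to discs, whose stiffness must remain stable after washing. An independent aldehyde assay will overrule the color ranking if they conflict, since some products are colorless.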